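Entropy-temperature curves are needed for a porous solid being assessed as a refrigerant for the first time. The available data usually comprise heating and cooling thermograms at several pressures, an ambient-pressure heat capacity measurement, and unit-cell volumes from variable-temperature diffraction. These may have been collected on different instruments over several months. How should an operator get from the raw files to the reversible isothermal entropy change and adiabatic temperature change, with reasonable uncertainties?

Use the quasi-direct method, building separate heating and cooling entropy curves at each pressure. First confirm that all datasets describe the same activation and guest state, and compare ambient-pressure transitions across instruments and dates. Check whether the pressure medium enters the pores, because the heat then includes adsorption and uptake data are also needed. A penetrating gas may also lastingly shift a flexible framework's transition and deactivate part of it, so repeat ambient calorimetry and quantitative diffraction on the recovered powder. If it has changed, pair that scan with the pressure runs, report results per total and per active mass, and fit the phase boundary to pressurised points only, since gas may escape on venting.

Calibrate temperature and sensitivity, normalise to dry mass, and subtract baselines. Divide heat flow by scan rate and temperature, then integrate over temperature for the transition entropy. Add the integral of Cp/T from a common reference below all transitions, excluding the latent peak and weighting Cp by phase fraction. Offset each isobar by minus the pressure change times dV/dT at that reference, using specific volumes from diffraction. State that Cp and expansivity are assumed pressure independent.

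Subtract curves at fixed temperature for the entropy change, and at fixed entropy for the temperature change. If pressure raises the transition temperature, reversible values come from the low-pressure heating and high-pressure cooling curves. Swap the branches if it lowers it.

Estimate uncertainties by rerunning the calculation about a thousand times with plausible baselines, masses, calibrations, heat capacities and expansivities. Around 10 to 20% is unsurprising, often dominated by the baseline. Finally, check the phase boundary slope against the Clausius-Clapeyron prediction, using the entropy per active mass, which can expose mismatched samples.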